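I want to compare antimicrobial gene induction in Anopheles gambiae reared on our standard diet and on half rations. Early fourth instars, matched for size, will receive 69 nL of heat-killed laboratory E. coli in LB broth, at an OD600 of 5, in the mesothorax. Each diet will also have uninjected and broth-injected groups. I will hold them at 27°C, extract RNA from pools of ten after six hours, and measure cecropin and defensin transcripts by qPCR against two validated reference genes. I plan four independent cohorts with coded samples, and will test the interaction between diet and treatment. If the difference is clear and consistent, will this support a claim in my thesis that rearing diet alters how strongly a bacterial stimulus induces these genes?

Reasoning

LB broth is food as well as a carrier, so I wonder first whether it could partly refeed the half-ration larvae. It contains about 15 grams of tryptone and yeast extract per litre, which makes 69 nL roughly one microgram of nutrients. The bacteria add only a fraction of that. Against a larval dry mass of a few hundred micrograms, this is unlikely to undo days of restriction within six hours, and the broth group receives almost the same supplement.

The injection also wounds the larva and delivers salt and yeast components that could stimulate immunity. LB is not far from haemolymph in osmotic strength, and size matching means both diets receive a similar relative volume. Any diet-dependent response to injury or broth will appear in the comparison with uninjected larvae. The bacteria-versus-broth part of the interaction then isolates what the bacteria add.

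Heat killing denatures bacterial proteins, but peptidoglycan survives and can still activate immune signalling. An OD600 of 5 corresponds to a few billion cells per millilitre, so each larva gets a few hundred thousand, a substantial stimulus. Dead cells also cannot multiply differently in the two hosts. If that dose saturated the response, it would tend to hide a difference in sensitivity, so it would not undermine a clear positive result.

Half rations slow development too, and could shift housekeeping transcripts. Choosing early fourth instars of matched size deals with the main developmental difference, and any extra time taken to get there is itself a consequence of diet. The reference genes are validated, and a constant dietary offset in them would cancel when induction is calculated within each diet.

I am confident that a clear interaction, consistent across your four independent cohorts, would support the claim that rearing diet alters how strongly this bacterial stimulus induces cecropin and defensin at six hours. The experiment can be run as you have designed it.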